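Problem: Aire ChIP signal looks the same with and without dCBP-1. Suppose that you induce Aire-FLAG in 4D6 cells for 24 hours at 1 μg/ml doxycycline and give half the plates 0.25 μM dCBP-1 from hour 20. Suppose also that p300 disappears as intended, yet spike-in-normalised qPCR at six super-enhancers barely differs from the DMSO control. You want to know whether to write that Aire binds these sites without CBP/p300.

Possible cause: The treated plates may contain more Aire. Inducible Gal4DBD-CTT, built from Aire's CBP/p300-binding tail, becomes slightly more abundant in this line after a full day of dCBP-1. The evidence that a 4-hour pulse does likewise to Aire is weaker, and it remains unproven that a surplus can flatten a ChIP difference. However, spike-in scaling leaves abundance uncorrected, so the conclusion is premature.

Test: Repeat your exact treatment in triplicate and quantify FLAG on immunoblots of whole-cell SDS lysates and nuclear fractions. Probe the same samples for CBP/p300. Judge a real increase from the whole-cell lanes, since nuclear lanes also reflect extraction and localisation.

Remedy: If Aire is higher with the degrader, reduce doxycycline in that arm alone. Begin at 0.55 μg/ml, with controls still at 1 μg/ml, and adjust until the bands match. Under those conditions, expect super-enhancer signal to drop. If Aire is already equal, keep your doses and corroborate with 3 μM A-485 for 4 hours, which also reduces Aire at super-enhancers. Base your statement on ChIP from arms with equal Aire.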